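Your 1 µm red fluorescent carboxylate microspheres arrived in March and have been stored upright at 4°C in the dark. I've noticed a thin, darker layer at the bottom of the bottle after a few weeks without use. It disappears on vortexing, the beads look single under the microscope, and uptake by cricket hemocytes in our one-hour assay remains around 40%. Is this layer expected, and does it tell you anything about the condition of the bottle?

Yes, that layer is expected, and your bottle sounds in good condition. Polystyrene is slightly denser than water, so 1 µm beads slowly settle over a few weeks, and the layer looks darker because the dyed beads are concentrated there. It only tells you that the bottle has been standing. Easy redispersal, single beads under the microscope and steady uptake of around 40% are the useful indicators, and all three are reassuring.

Carry on storing it upright at 4°C in the dark, tightly capped and away from the back of the fridge, since freezing can clump the beads irreversibly. Before each use, vortex for about 30 seconds, check that the bottom is clear of sediment and pipette promptly. Sampling a partly mixed bottle changes both that day's ratio of beads to hemocytes and the concentration of the remaining stock. After a longer idle spell, a few minutes in a bath sonicator will help if you see doublets.

Clumps that survive sonication or signs of microbial growth would be reasons to replace it, but nothing you describe calls for extra testing or a change to your assay.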